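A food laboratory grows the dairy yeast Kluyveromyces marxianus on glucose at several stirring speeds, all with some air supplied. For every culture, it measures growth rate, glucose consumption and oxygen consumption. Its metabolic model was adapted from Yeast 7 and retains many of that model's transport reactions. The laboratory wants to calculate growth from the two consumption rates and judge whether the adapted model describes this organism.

Cells obtain ATP from fermentation and respiration. With glucose uptake G and oxygen uptake O, a simplified balance for energy-limited growth is

μ = (aG + bO − m)/c,

where a and b are ATP yields, m is maintenance, and c is the ATP cost of biomass. Both uptakes must therefore be constrained.

Now suppose a faulty loop supplies extra energy L. The optimizer gains L/c in growth, mainly at high G/O, where carbon is plentiful and energy scarce. Raising m lowers predictions across conditions, so it cannot cancel an error confined to that regime.

Yeast 7 has a loop that probably acts this way. It is closed by setting r_1117, an unsupported mitochondrial aspartate transport reaction, to bounds of (0, 0). Whether this adaptation inherited the fault needs testing. Find the reaction by its equation, sparing the genuine aspartate-glutamate exchanger, and plot growth errors against G/O with and without it.

If an excess persists, fix growth at its optimum and minimize Σ|v|, the total absolute flux. Idle loops vanish, so survivors probably support growth. Block their unsupported reactions individually, rerun all cultures, and only then fit m.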